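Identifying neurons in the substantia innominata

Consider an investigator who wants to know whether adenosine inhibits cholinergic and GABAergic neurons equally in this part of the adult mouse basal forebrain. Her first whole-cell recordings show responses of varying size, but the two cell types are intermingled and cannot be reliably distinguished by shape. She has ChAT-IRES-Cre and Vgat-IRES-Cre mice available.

Breeding both drivers to a fluorescent reporter seems the natural solution. However, a cross preserves a cell's whole history of Cre expression, whereas a Cre-dependent virus reports only activity after injection. How much this matters depends on the driver.

With ChAT-IRES-Cre it usually matters little. Close to all cells marked by a cross are cholinergic, and adult virus performs similarly. With Vgat-IRES-Cre, a cross can also mark well over half of the cholinergic population, while adult virus marks only a few percent. Virus is therefore preferred for the GABAergic recordings.

The investigator should deliver about 30 nl of AAV-hSyn-DIO-mCherry at around eight weeks of age and patch four weeks later, away from the track. Cre-negative littermates given the same injection should show essentially no fluorescence.

Because specificity varies among laboratories and individual mice, either cholinergic label must be verified by ChAT immunostaining. The number of double-labeled cells divided by the number of reporter-positive cells should reach 95% in the recording region. The corresponding test for GABAergic cells is Vgat in situ hybridization.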